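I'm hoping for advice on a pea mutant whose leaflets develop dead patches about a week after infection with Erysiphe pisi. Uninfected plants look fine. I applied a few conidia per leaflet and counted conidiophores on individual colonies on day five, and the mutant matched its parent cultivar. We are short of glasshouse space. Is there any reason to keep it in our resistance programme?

Early counts on scattered colonies can miss resistance that accompanies late necrosis, because low doses may delay the response until after scoring. Keep the mutant and retest it beside its parent at roughly 100 conidia/mm². Around day seven, stain leaflets and count conidiophores in random fields, dead and bare ones included. Divide by the total field area, as colonies will run together. Retain a sparse set to compare early growth. These figures come from Arabidopsis, so try them on a few peas first, aiming to harvest three days after lesions emerge.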